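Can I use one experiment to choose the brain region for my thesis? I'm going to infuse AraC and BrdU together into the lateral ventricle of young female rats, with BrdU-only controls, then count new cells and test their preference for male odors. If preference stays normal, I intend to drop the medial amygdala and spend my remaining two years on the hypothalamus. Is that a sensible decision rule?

No, because you could get normal preference with the amygdala's new cells still there. In rats, ventricular AraC leaves medial amygdala counts about unchanged, and ventricular BrdU barely labels lateral regions, so you wouldn't notice. First give daily intraperitoneal BrdU to a few AraC and vehicle rats at your planned age, dose and duration. Calculate 1 − (mean AraC count ÷ mean vehicle count) in the amygdala and a periventricular positive control. If only the control drops, try local infusion and recount. Don't abandon the amygdala over a treatment that hasn't lowered its count.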